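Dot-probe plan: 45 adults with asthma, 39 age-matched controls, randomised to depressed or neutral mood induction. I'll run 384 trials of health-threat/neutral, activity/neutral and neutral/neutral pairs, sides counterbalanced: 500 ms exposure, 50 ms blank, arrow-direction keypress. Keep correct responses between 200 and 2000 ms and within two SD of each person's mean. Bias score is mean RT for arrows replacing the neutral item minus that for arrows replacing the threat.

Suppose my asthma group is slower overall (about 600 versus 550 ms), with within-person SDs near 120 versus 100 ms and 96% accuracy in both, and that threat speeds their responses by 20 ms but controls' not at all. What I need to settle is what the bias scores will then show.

The asthma group is slower and more variable, so could cleaning remove more of their trials? A tight fixed cutoff might, but my two-SD rule scales to each person: roughly 360–840 ms for a typical asthma participant and 350–750 ms for a control. Each should lose about 4–5% of correct trials. Errors remove 4% in both groups, and the 200 and 2000 ms limits will catch very little. Both groups keep a little over 90%.

The overall 50 ms slowing cancels, because each bias score is a difference within one person. Trimming will shrink a real effect slightly, since it removes a few more slow responses from the slower condition, but it won't create a bias in controls. A true 20 ms should come through as roughly 15–18 ms.

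With trials split equally among pair types, I'll have just under 60 usable trials per probe position for each threat category. That gives roughly 20 ms of sampling error on an individual score, about 3 ms on each group mean, and about 4 ms on the group difference. Individual scores will overlap considerably, but the means should separate.

So I expect a positive threat bias a little under 20 ms in the asthma group and about zero in controls, a difference that should be detectable with these numbers. The exclusion rules can stay as planned.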